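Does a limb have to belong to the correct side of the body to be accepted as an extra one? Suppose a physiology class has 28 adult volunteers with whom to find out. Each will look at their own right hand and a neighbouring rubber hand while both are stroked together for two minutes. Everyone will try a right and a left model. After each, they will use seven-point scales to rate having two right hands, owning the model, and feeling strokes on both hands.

These ratings should yield two scores, because changing sides affects them differently. With a left model, people report less ownership, yet they still report strokes on both hands. An overall mean dilutes the ownership drop and can leave it undetected.

Form the ownership score by averaging the first two ratings. This is legitimate because both measure ownership. The question about owning the model also mentions no side, and it too falls with a left hand, so the effect goes beyond the wording "two right hands". Keep the touch rating as a separate, secondary score. A high value with the left model is expected, and it shows neither ownership nor a failed control.

Put both models in the same spot beside the stroked hand, and counterbalance their order. A left model placed where the hidden left hand is felt to lie can itself feel owned.

About 25 volunteers give 80% power at a rough planning effect of dz = 0.6, so the class has enough. Answer its question with a paired t test on the ownership scores.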